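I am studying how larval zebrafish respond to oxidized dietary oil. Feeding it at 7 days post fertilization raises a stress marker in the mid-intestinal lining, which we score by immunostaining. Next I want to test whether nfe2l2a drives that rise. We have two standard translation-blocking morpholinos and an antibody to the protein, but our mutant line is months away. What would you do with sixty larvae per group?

Use the morpholinos you have as a bath. Pinocytic enterocytes in the mid-intestine take them up from swallowed water, and despite the expected endosomal trapping, enough reaches the message to reduce its translation. Egg injections would have mostly faded by feeding day, while gavage or conjugates add needless work.

1. On day 6, place each group in 20 µM oligo in fish water. A 6 ml dish takes 120 nmol. Run each morpholino separately, alongside siblings in matched control oligo.
2. Add the oil diet 24 hours later, holding the oligo at that concentration until fixation. If the protein proves stable, extend exposure to roughly 48 hours.
3. Map the absorbing segment in spare larvae with a fluorescein-tagged oligo. Quantify target protein and your marker only there, because neighbouring tissue will dilute the difference.
4. Repeat with doses bracketing 20 µM, and check feeding with fluorescent microspheres.

Expect incomplete depletion. Few genes have been tried this way, so your antibody measurement matters. If the marker still rises and protein remains, let the mutant settle the question.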